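Anyone growing miniature guts would naturally assume that cultures should settle before a drug test. But waiting three days can erase a compound's ability to enhance the induction of repair stem cells. It probably works by sustaining YAP, a protein temporarily switched on when cultures are split. Tidying an experiment can remove the very signal on which a response depends.

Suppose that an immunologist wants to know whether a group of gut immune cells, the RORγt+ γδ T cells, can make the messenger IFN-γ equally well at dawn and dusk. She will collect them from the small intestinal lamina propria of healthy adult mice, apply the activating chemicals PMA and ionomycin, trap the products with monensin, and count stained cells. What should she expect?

She too is measuring potential in quiet surroundings, where abilities that need an accompanying cue stay hidden. Her isolated cells are the counterpart of the settled cultures. She should expect almost no IFN-γ, and might wrongly decide that they cannot make it at either hour.

Whereas the organoid grower can simply dose earlier, she must add something. Textbooks would suggest the signalling protein IL-12, but in these cells it uncovers fewer producers than its relative IL-23, mainly overlooking those that make a second messenger, IL-17, as well. She should give IL-23 at 40 ng/mL a 3-hour head start, add PMA, ionomycin and monensin for 3.5 hours more, and then count the cells making IFN-γ both with and without IL-17.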